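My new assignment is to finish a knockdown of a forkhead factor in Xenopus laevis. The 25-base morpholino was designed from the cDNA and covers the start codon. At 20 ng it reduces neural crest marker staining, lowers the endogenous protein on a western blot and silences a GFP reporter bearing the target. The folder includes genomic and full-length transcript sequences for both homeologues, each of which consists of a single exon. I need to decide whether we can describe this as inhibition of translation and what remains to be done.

When would a blot and a reporter mislead me about mechanism? They would if the oligo could also interfere with splicing of its target. A site spanning an exon–exon junction can cause intron retention with only about 12 consecutive bases paired, although the evidence for that is slight. A site inside an internal exon can cause skipping, even if it includes the start codon. For either arrangement I would want RT-PCR from the flanking exons.

Here, though, each gene copy is one exon, and the full-length transcripts leave no room for an overlooked intron in the 5′ UTR. Nothing can be retained or skipped. The ordinary interpretation holds, and I don't need a splicing assay for this gene.

I'll finish in the usual way.

1. I'll align the oligo with both homeologues to see whether it should inhibit both, and search for close matches elsewhere.

2. I'll repeat the 20 ng injections in independent clutches, alongside siblings given the same amount of control morpholino, and score the marker blind.

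3. I'll quantify the protein against a loading control at the stage when the phenotype appears.

4. I'll check that a reporter with an altered target site stays fluorescent, which tests whether silencing depends on the sequence.

5. I'll try to reproduce the defect with a non-overlapping morpholino in the 5′ UTR, and to rescue it with an mRNA that the first oligo cannot bind.

That last step matters most. A morpholino can affect other genes, including their splicing, so I still have to show that the crest defect comes from losing this particular protein.

I can write now that the morpholino inhibits translation of its target, citing its position, the blot and the reporter. If the second oligo and the rescue agree, I'll also attribute the phenotype to that loss.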